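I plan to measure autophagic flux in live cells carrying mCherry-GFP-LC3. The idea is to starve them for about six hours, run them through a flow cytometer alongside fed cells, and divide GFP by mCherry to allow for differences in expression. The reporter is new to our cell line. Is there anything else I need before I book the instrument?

Test your denominator first. In MCF-7 cells starved for six hours, mCherry drops nearly as far as GFP, so dividing erases most of the response. Results vary between labs, so inspect both colours in your own fed and starved cells, with and without bafilomycin A1. Steady mCherry means you can keep the ratio. If a fall that bafilomycin prevents is flattening it, use identically treated cells expressing mCherry-GFP without LC3 as a workable correction. Calculate treated over control mean intensity in each line, and report each colour separately as 1 − (LC3 value / no-LC3 value).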